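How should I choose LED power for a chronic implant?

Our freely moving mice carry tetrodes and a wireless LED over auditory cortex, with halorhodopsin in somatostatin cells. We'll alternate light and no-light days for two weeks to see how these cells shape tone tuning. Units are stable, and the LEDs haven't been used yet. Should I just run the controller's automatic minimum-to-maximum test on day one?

Skip the automatic test. Silencing interneurons too hard can eliminate tone responses and leave irreversible bursting, which could carry into your no-light days.

Record a baseline first. Then step brief pulses up manually from minimum, in quiet, and settle on the first level that clearly boosts spontaneous spiking. LED output alone won't tell you the suppression strength.

Nobody has quantified this risk, and experience with bright light varies among labs, so confirm that unlit firing rates, burstiness, and tone responses still match baseline after calibration and after each session.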